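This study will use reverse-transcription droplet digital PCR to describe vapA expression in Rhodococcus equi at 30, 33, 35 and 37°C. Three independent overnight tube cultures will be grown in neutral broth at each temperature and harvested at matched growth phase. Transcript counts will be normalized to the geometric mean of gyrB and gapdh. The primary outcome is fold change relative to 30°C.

The usual analysis accepts any 30°C culture as baseline, but some plastic tubes raise vapA there by tens of times. Digital counting would faithfully measure that extra RNA and understate induction. All cultures, including starters, will therefore grow in glass, and normalized counts will be divided by the 30°C glass mean. Because evidence is limited and lots vary, any proposed plastic lot will be tested in several tubes against glass at 30°C, with identical fill and shaking. Only lots agreeing within replicate variation will be admitted, and their numbers will be recorded.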